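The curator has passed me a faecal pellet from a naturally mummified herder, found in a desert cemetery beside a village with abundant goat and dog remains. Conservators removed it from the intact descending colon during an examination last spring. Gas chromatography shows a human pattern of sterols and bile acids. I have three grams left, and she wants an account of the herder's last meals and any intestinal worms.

The usual course is to accept the human lipid result and read the contents as human food and parasites. Its weakness is that lipids alone cannot settle the producer where dogs lived. A stray coprolite can look chemically human and still be dominated by dog DNA, perhaps because dogs ate human food or faeces, although that explanation is untested.

If this had come from a village floor, I would sequence its interior, compare dog and human read counts against controls, and check for ancient damage before interpreting anything. But it came out of the herder's own intact colon. No dog could have deposited it there, and the attribution never depended on the chemistry. I can proceed normally without spending material on a host test.

First, I will photograph and weigh the pellet and copy its anatomical position from the conservation record, since that is my evidence of origin.

Second, I will remove the outer surface, take weighed interior portions, and keep about a gram in reserve.

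Third, I will rehydrate the portions in 0.5% trisodium phosphate and sieve them. I will sort the coarse fraction for seeds, fibres and bone, and prepare some of the fine fraction for pollen.

Fourth, I will examine a separate fine fraction for helminth eggs, measure them, and calculate eggs per gram from the dry mass represented on the slides. If someone later finds no parasite DNA, my identifications will stand, because sequencing can miss small numbers of eggs.

Finally, I will distinguish infection from passage. Capillariid eggs, should I find any, might simply have arrived in a meal of offal. I will describe the food remains as the herder's last few meals and attribute the specimen to this individual without qualification.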